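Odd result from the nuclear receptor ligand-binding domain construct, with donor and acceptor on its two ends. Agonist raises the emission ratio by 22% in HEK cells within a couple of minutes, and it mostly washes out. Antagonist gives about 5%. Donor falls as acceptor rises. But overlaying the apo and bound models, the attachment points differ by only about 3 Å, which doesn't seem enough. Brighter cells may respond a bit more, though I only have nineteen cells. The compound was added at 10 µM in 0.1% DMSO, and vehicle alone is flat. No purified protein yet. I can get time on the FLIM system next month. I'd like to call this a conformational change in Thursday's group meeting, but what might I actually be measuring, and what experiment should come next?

My best bet is a real conformational change, but on Thursday I'd call it an agonist-dependent FRET change consistent with one. The 3 Å is no objection: near the Förster distance it can shift efficiency by about eight percentage points, and the models miss helix 12 mobility. FRET also depends on the fluorophores' relative orientation, so tightly tethered ones can give a good response by rotating while their attachment points barely move. That is plausible here, though the ratio alone can't separate rotation from distance.

The main alternative is FRET between sensors as agonist promotes dimerisation or clustering, which would fit brighter cells responding more. Coactivator recruitment could also move the fluorophores. Compound fluorescence is unlikely given the opposing channel changes, and adding it to untransfected cells will check that.

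Next, co-express donor-only and acceptor-only versions of the domain at comparable total levels and repeat the treatment. A response reveals an intermolecular contribution, while a flat trace supports an intramolecular one. FLIM alone won't distinguish these, so don't wait for it.

Before Thursday, look for puncta or redistribution in your movies, and plot response against directly excited acceptor brightness, ideally for fifty or more background-subtracted cells. An intramolecular response should persist in the dimmest ones.

If mixing gives a signal, use monomeric fluorophores and mutate the dimer interface. If it doesn't, test a coactivator-groove mutant and run a dose response, since 10 µM is high for many agonists. Purified protein responding at low nanomolar sensor concentrations would be the strongest confirmation.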